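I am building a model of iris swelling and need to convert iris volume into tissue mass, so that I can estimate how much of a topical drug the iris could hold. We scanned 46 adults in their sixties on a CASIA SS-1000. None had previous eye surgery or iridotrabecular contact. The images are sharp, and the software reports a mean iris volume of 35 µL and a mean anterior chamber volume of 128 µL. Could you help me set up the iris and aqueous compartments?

First correct the iris outlines, because any missing volume passes straight into tissue mass and drug capacity. Even on sharp scans, pigment hides the iris root and the pupil margin merges with the lens, so the software typically misses 7-10% of the iris.

On every radial slice, extend the root to the ciliary body junction, then include the pupil margin and posterior pigment epithelium. Move the angle recess to its true apex and fix the anterior lens surface. Have a colleague check the tracings, and recompute both volumes.

If you cannot retrace, add 3-3.5 µL to the iris and take about 1% off the chamber. Your compartments become roughly 38-38.5 µL and 127 µL, and both should be labelled as estimates. These offsets rest on limited evidence from one software version, so confirm them on a traced subset if yours may differ.

Then multiply iris volume by tissue density and by binding capacity per unit mass. Rerun the model with iris additions from 0 to 8 µL to see whether your conclusion holds.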